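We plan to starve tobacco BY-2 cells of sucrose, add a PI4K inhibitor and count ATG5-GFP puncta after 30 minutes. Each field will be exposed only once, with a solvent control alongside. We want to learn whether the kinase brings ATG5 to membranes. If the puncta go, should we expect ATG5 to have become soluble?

Bleaching is the usual fear, but single exposures make it unlikely. My concern is that your signal needs something beyond binding, namely clustering. Any test with a second requirement misses real activity that meets only the first. Enzymes that cut bacterial walls can leave no clear band in a wall-filled gel, probably because the nicked mesh holds together.

Likewise, ATG5 scattered over tiny membranes would probably look soluble, and you would place the block too early. In inhibited Arabidopsis roots, ATG5 can lose its puncta while accumulating in the membrane fraction. For tobacco that is only a suspicion, so test it before naming the step.

Homogenize identically treated cells without detergent, clear the debris, and spin at 137,000 × g for 20 minutes. Blot lysate, supernatant and pellet for ATG5, and measure ATG8 lipidation separately on a 6 M urea gel. Loss from the pellet with steady totals supports failed recruitment or retention. Persistence with falling lipidation suggests a later block.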